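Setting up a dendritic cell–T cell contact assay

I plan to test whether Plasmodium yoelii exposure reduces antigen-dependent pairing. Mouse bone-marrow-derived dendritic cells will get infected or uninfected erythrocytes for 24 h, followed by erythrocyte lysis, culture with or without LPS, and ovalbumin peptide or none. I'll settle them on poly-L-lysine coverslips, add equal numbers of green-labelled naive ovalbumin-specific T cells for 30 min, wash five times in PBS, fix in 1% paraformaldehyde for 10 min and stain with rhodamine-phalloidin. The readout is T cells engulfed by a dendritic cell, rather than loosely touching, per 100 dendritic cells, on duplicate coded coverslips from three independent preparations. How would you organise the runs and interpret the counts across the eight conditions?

Poly-L-lysine also holds T cells, so some will remain beside dendritic cells by chance. However, your engulfment criterion excludes most of these, and the no-peptide controls measure the remainder, so the comparison stands.

Run all eight conditions together for each preparation, giving 16 coverslips per run and 48 overall, with identical washing and systematically chosen fields. Average the duplicates, then subtract each no-peptide count from its peptide partner. Compare infected with uninfected erythrocytes within each preparation, separately with and without LPS, using three biological replicates.

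A consistently smaller peptide-dependent increase after parasite exposure indicates reduced antigen-dependent pairing. A deficit only with LPS suggests interference with the boost from maturation.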